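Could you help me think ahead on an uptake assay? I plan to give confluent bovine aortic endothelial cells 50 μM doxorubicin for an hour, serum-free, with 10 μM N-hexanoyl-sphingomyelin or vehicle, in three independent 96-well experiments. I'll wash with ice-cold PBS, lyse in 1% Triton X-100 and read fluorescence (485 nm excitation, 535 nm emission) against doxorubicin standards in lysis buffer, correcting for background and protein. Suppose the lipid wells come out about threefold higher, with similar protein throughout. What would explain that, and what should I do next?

Your lipid is an amphiphile, so besides entering the membrane it could make cells leaky. At 10 μM, with no serum to bind it, that deserves a thought, but gross damage should also cost you cells and retained drug during washing. Similar protein argues against that, though it doesn't exclude subtle leakage. The solvent is covered by your vehicle wells, and serum withdrawal and cold PBS affect both groups, with the cold helping to retain drug.

Plastic adsorbs some doxorubicin, and Triton could release it. However, the lipid would have to add a deposit twice the entire control signal, on a surface largely covered by cells, which is unlikely. Residual lipid should also do little to fluorescence when swamped by 1% Triton.

Triton does leave DNA able to bind and quench doxorubicin, whereas your standards contain none. Absolute amounts will therefore probably read low, and the ratio could shift if binding approaches saturation. With similar DNA in both groups, however, a threefold signal is hard to produce without more drug. Reading at 535 nm, below the emission peak, mainly costs sensitivity.

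The likeliest explanation is a real increase in cellular doxorubicin, probably because the short-chain lipid inserts into the plasma membrane and eases drug passage. Next, confirm intracellular drug by microscopy, check LDH release, and include cell-free wells. Check the size of the increase by acidified alcohol extraction or standards spiked into lysate. Then compare early uptake with washout to separate faster entry from slower efflux.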